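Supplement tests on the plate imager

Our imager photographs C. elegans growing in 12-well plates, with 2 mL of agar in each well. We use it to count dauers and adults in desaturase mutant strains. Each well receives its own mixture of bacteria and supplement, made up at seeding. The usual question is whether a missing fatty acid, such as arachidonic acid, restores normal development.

1. Stock the fatty acid as its methyl ester. Added at seeding, the free acid can miss a real rescue, and its salt probably can too.
2. Mix 1 µL of 100 mM ethanol stock into each well's bacteria just before spotting. This gives 50 µM over the agar.
3. Include ethanol-only wells for a baseline, and free-acid wells because the ester's advantage is documented for few lipids.
4. Measure the lipid in washed worms before logging it as inactive, since images cannot reveal failed delivery.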